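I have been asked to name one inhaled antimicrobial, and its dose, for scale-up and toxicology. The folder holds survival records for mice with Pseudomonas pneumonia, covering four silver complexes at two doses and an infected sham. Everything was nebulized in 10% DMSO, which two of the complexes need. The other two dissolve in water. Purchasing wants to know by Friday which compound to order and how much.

First I need the two soluble complexes tested in plain water at both doses, because the order depends on a ranking I cannot yet trust. DMSO appears to interact with dose. It can remove most or all of a soluble silver complex's high-dose benefit, making the low dose look best. Subtracting the sham removes only what the solvent does alone, so I could buy the wrong compound for the wrong dose.

I will request concurrent infected shams for water and DMSO, and keep the insoluble pair in the lowest common DMSO percentage that dissolves their top doses. The soluble pair also gets bridging arms in that vehicle, with the high dose taking priority if mice are scarce.

Benefit is treated survival minus matching sham survival. At each dose, I will calculate benefit in DMSO minus benefit in water, with a confidence interval. If the vehicles differ, I can rank compounds only within a vehicle, and any choice across vehicles is between formulations.

Evidence for this interaction is thin, so I cannot simply correct the old figures. The order should wait.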